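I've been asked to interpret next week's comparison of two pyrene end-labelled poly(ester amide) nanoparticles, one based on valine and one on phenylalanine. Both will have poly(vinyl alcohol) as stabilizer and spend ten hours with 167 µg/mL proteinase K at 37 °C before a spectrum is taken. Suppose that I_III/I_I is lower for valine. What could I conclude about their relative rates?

I would be inferring speed from one snapshot of a probe's environment. That requires knowing which way the signal travels, and that it never doubles back. Otherwise a lower value could belong to a sample that has barely started or to one that is far ahead. If I assumed that escape into water lowers the ratio, I'd call valine faster for a false reason. If I assumed a steady rise, I'd wrongly call it slower.

These particles actually start at about 0.61, already water-like, and degradation takes them up to 0.67–0.69. They can top out before it finishes and sink towards 0.65, possibly through fragment aggregation. So that result alone wouldn't rank them.

I'll request intact baselines, enzyme-free controls, and spectra every few minutes initially, then regularly until the ratio settles. I'll compare when each rise peaks, expecting about an hour for valine and nine or ten for phenylalanine.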